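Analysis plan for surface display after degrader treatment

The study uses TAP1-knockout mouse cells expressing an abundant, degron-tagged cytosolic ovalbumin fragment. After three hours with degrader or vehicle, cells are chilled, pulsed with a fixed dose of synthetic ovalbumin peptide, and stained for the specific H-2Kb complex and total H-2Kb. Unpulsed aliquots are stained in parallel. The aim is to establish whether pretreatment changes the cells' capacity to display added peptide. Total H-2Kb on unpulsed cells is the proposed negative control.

Degrading an abundant antigen can raise its presenting allotype when the released peptides reach class I molecules waiting in the endoplasmic reticulum. These cells lack TAP, which carries cytosolic peptides there, so that supply route is closed. Total H-2Kb on unpulsed cells will therefore serve as the negative control, as proposed.

We will subtract unpulsed from pulsed specific fluorescence and compare degrader with vehicle within each independent experiment. The unpulsed total is expected to remain level, and any shift will be investigated as a general drug effect or a technical fault.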